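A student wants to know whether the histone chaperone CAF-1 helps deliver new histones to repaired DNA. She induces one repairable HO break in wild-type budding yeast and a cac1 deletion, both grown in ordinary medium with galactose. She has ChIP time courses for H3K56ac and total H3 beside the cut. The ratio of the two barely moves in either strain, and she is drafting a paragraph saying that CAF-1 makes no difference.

**1. Does the comparison support her paragraph?**

No. ChIP reports what remains after deposition and removal. Sirtuins appear to strip K56 acetylation from a repaired site so quickly that even wild-type cells give a flat ratio, despite an active checkpoint. A mutant with poor delivery would look the same.

**2. How can she make it informative?**

She should grow each strain with and without 25 mM nicotinamide, keeping this sirtuin inhibitor present from before reassembly through the last harvest. Samples should cluster around the appearance of each culture's repair product, because the signal fades even with inhibitor. About 0.6 kb from the cut, and separately at an uncut locus, she should calculate (H3K56ac IP/input)/(H3 IP/input) from the same chromatin and compare it with the value before cutting.

**3. When can she compare the strains?**

She first needs a brief, local rise in treated wild-type cells. That expectation rests on limited evidence, so she must confirm it in her background. Loss and recovery of total H3 will show whether each strain reassembles chromatin.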